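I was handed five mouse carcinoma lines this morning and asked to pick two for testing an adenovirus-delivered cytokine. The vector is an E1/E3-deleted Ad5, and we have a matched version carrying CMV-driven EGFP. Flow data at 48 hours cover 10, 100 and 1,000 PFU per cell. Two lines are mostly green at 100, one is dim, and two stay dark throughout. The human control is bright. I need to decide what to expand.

Could I be discarding useful lines? That happens with E1A-intact viruses, where mouse cells can stay dark yet express E1A, raise MHC I and CD80, and form tumors that respond to treatment. In that setting I would let an E1A blot decide.

Our vector is E1-deleted, though, so it has no E1A to express, and a blot would tell me nothing. We need payload expression, which the matched reporter is suited to screening. I will expand the two bright lines and confirm cytokine secretion by ELISA as usual.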